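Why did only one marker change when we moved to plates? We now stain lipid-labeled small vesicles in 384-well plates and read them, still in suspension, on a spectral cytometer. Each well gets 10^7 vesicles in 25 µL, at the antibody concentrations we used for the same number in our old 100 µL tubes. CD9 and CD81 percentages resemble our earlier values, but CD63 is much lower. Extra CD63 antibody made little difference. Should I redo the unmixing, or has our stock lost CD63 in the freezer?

Best answer: Test the well volume before blaming either. A fourfold smaller reaction can cost you roughly three quarters of the CD63-positive percentage and leave the other two markers alone. More concentrated antibody often looks like the obvious cure, yet it may achieve little. No unmixing can restore antibody that never bound.

From one thawed aliquot, prepare three reactions at 10 µg/mL anti-CD63: 10^7 vesicles in 25 µL, 10^7 in 100 µL, and 2.5 × 10^6 in 25 µL. Use the same type of vessel, incubate all for 45 minutes at room temperature with mixing and no light, wash identically, and read them with the same settings against matched isotypes. Judge by percent positive, because signal intensity may barely shift.

If the second exceeds the first, the staining conditions are limiting. If the third matches the second, you can keep your plates by loading fewer vesicles. Before finalizing, confirm for each marker that more volume, lower input and more antibody bring no further gain. This pattern has been characterized for only a few antibodies, so those tubes are your real evidence.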